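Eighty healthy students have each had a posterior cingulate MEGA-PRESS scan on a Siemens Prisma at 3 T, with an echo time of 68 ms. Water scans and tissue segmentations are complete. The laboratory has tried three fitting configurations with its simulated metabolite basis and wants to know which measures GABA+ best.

Editing passes GABA and macromolecules about equally at 3.0 ppm, beside a separate signal at 3.2 ppm. Least squares rewards covering all three. Given only metabolite shapes, it can do so by widening GABA, so the residual falls as foreign signal enters the estimate. Therefore, inspect the mean fitted components, and choose a configuration whose GABA stops short of 3.2 ppm over a level baseline, accepting leftover peaks. Since true GABA increases with grey matter fraction, also distrust any configuration whose water-referenced values, uncorrected for tissue, show a clearly poorer rank correlation with that fraction.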